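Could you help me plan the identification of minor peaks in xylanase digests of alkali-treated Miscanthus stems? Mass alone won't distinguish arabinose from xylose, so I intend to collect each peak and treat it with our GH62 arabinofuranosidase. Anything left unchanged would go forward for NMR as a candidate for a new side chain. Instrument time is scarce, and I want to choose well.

Try GH51 on every candidate before booking NMR. Ordinary α-1,3-arabinoses on neighbouring xyloses of grass xylan fragments withstand at least one GH62, although a GH51 exists that takes them off. Your screen could pass these off as novelties.

1. Divide each fraction among GH62, GH51 and buffer-only tubes, using 2 μM enzyme at 21 °C for 24 h.

2. Include a mix of known fragments with paired and solitary arabinoses, since not every laboratory sees the same selectivity. Track the original peaks. Read GH51-only cleavage as probable crowding only if GH62 leaves just the paired standard and GH51 consumes both.

3. Match debranched products to linear xylo-oligosaccharides, and place the branches by tandem mass spectrometry.

4. Where both enzymes fail, look for xylose-capped arabinose with a cap-removing GH3 xylosidase, such as CgGH3, at the same concentration, time and temperature. A cap remains possible even if nothing changes.

Spend your NMR time on the peaks that are still ambiguous after these steps.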